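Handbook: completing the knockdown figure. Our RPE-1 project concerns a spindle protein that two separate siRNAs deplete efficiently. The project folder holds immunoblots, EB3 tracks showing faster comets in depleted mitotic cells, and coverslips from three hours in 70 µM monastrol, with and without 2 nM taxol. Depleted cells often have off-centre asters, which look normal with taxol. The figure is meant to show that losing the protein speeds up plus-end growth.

Go ahead with that interpretation. Aster shape misleads when it is the only evidence for the direction of an effect, since removing either a promoter or an inhibitor of assembly may cause asymmetry that taxol corrects. Here, plus-end speed has been measured directly in mitotic cells, so the asters can play their usual supporting part.

1. Code the coverslips before imaging them. Symmetry is partly a matter of judgement, and knowing the treatment can sway the scorer.
2. Set one rule for calling an aster asymmetric and apply it throughout. A rule that drifts between samples can create a difference by itself.
3. Divide asymmetric monoasters by all monoasters scored for each condition in each independent experiment. Treat experiments as the replicates, because cells on one coverslip share their handling.
4. Plot control cells and both knockdowns, each with and without taxol. The treated control shows what the drug does alone, while agreement between siRNAs supports specificity.
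5. Put the comet speeds first and the aster counts beside them, so that readers can see which measurement carries the claim. Laboratories have had mixed results in relating aster shape to growth, so check as you assemble the panels that the knockdowns with faster comets also show more asymmetry. The existing data are enough for this.
6. Write that depletion increases mitotic plus-end growth speed and that taxol-reversible asymmetry is consistent with the increase. Keep the sentence about what happens in cells, because neither measurement shows whether the protein acts directly on tubulin.

This figure needs no cold-regrowth series or purified protein, since the tracking already answers the question it poses.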